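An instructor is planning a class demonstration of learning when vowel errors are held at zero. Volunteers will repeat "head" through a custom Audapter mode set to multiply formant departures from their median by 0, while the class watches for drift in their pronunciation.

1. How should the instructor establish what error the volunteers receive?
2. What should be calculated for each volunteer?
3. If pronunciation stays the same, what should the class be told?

1. The usual approach is to read the error off the setting, but that overstates the reduction. Gain 0 in this mode leaves something like half the deviation measured at mid-vowel, and now and then a speaker gets no reduction. Showing that gain 2.5 magnifies correctly on average does not test this. The instructor should rehearse at gains 0 and 1, recording microphone and headphones together.

2. Track both formants offline over 40–60% of each vowel. Convert each to cents from the volunteer's baseline median, c = 1200 × log2(F / median), and find D = sqrt(c1² + c2²) for every utterance. Calculate R as mean headphone D divided by mean microphone D. Agree before rehearsal that anyone with R of 1 or higher at gain 0 will be left out.

3. Tell them that a reduction of the measured size produced no detectable change. That does not show that speech ignores feedback, and R does not reveal whether the remainder was audible. The instructor should bill the demonstration as speaking with reduced errors and display each volunteer's R beside the setting.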